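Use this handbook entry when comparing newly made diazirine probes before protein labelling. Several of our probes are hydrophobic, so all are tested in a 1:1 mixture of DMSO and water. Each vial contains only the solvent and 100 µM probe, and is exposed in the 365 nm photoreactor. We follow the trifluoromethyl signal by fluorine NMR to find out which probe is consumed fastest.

1. Keep the common solvent for every probe. High DMSO content is a concern when deazaflavin drives the reaction, since that catalyst generates dimethyl sulfone under light and decays faster. These vials contain no photocatalyst, and the probes absorb the ultraviolet light themselves, so the usual comparison is appropriate.
2. Check that every solution is clear. Suspended material scatters light and is missed by solution NMR.
3. Use matching vials, volumes and lamp distances, so that each probe receives the same exposure.
4. Keep one portion of each solution dark. It supplies the starting value and accounts for loss unrelated to light.
5. Expose the other portions for 1, 2, 5 and 15 minutes, because a single late reading can conceal differences.
6. Add 4-(trifluoromethyl)benzoic acid to 100 µM before recording spectra, so that integrals share a reference.
7. Compute the percentage consumed as 100 × (1 − R/R₀), where R is the probe-to-reference ratio and R₀ is its dark value. Rank the probes by their early consumption, which best reflects their speed.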